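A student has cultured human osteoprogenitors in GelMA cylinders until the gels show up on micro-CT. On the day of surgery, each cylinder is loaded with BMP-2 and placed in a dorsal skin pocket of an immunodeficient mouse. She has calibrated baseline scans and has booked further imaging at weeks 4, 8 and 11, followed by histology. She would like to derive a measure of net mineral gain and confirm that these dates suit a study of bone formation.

The mineral seen in an implant is the amount carried in, plus what has formed since surgery, minus what has been resorbed. When a precultured hydrogel goes under the skin without an osteoinductive factor, loss can dominate, and a signal present through week 3 may vanish after about week 5. These cylinders receive BMP-2 at implantation, which supports lasting bone formation. The student can therefore keep her schedule.

To derive the measure, note that each voxel holds a mineral mass equal to its volume times its mineral density. Summing over voxels above a fixed threshold gives M = V × D, where V is mineralized volume and D is mean density calibrated against a hydroxyapatite phantom. Subtracting the starting amount gives net gain, M(t) − M(0).

She should calculate this for each cylinder at weeks 4, 8 and 11, keeping scanner settings constant, and use the final histology to confirm bone. The gain can include mineral made by mouse cells, so assigning it to the human cells would require separate evidence.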